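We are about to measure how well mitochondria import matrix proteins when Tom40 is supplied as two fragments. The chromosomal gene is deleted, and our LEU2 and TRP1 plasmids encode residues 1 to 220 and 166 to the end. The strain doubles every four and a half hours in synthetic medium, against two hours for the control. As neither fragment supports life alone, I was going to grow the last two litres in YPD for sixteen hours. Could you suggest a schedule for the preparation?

A preparation grown that way could make the import defect look much smaller than it is. Your plasmids share 55 codons, through which recombination could rebuild intact TOM40. Such a cell survives without the second plasmid, so the need for Tom40 does not preserve your split strain.

Over time t, the ratio of revertants to split cells multiplies by 2^[t(1/Tr − 1/Ts)], where Tr and Ts are their respective doubling times. Using your two rates as a rough guide, sixteen hours would give about twentyfold enrichment.

1. Keep both markers selected throughout, including the last two litres. This is the most important change. Use 0.67% yeast nitrogen base, 2% glucose and supplements without leucine or tryptophan for all plates and liquid cultures.
2. Streak an early stock and grow it at 30°C. Stay with glucose initially, since a weak import strain may tolerate lactate or 37°C poorly.
3. Expand a 10 mL starter to 120 mL at OD600 1.0, then use 100 mL to start two litres at 0.05.
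4. Allow Ts × log2(target OD/starting OD) for each stage. Reaching 0.8 will take about eighteen hours. Check on your growth curve that this density is still logarithmic, and add flasks if you need more material.
5. Grow the full-length control with both markers in identical medium, starting it later so that the harvests coincide.
6. Immunoblot every mitochondrial preparation beside the control, using antibodies that recognise both fragments. Discard any split preparation with a full-length band, and be suspicious of a culture that finishes early.

Continuous selection can keep intact protein undetectable, although recombinants retaining both markers remain possible. Overnight reversion is thinly documented and its mechanism is unconfirmed, so let the blot decide for your strain. Do not assume that trimming the overlap will solve it, as both fragments may need those residues for stable expression.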